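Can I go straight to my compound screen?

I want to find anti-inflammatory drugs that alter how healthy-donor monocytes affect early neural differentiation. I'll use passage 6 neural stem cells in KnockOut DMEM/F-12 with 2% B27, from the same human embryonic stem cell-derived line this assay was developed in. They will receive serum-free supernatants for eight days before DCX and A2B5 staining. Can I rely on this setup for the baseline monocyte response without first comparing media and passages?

Yes. In that line, base and passage range, serum-free medium conditioned by healthy monocytes raises both the DCX-positive and A2B5-positive fractions. You need no preliminary comparison.

Just hold those choices throughout the screen. In Neurobasal with B27, neither marker rises even though KI67 falls, so an inhibitory drug would have no differentiation response to block. At passages 20–30, you would retain the DCX increase but lose the A2B5 increase. Bank enough vials to finish below passage 10, and stick with B27, because 1% N2 makes wells much noisier.

Condition for 48 hours at 2 × 10^5 CD14+ monocytes per 200 µl. Apply the supernatants at 5%, 12.5% and 25%, change 80% of the medium on day 4, and count total and positive cells on day 8. As in any supernatant screen, include vehicle-treated monocytes and identically incubated cell-free medium with and without each drug, since carried-over compound could act directly on the stem cells.

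Go ahead with the screen, and rank drugs by how far they shift the response from vehicle.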